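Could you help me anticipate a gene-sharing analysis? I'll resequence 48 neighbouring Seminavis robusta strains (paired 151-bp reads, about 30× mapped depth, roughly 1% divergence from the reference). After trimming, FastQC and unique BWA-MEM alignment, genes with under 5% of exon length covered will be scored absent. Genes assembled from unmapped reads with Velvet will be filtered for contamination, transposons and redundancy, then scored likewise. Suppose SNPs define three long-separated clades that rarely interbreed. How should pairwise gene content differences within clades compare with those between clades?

Pairs from the same clade should differ by fewer genes than pairs from different clades. Within-clade differences should still be present, but clustering by gene content should broadly recover your three SNP groups.

Gene gains and losses accumulate over time, as SNPs do. Shared ancestry and interbreeding keep repertoires similar within a clade, while long separation lets different variants become common or fixed in each. Living side by side does little to erase that if the clades rarely cross.

Could chance coverage gaps swamp this pattern? At about 30× depth, random sampling will essentially never leave more than 95% of a gene's exon length uncovered. A 1% divergence means only one or two mismatches in a typical read, which BWA-MEM maps easily. An occasional repetitive or unusually diverged gene may be miscalled, but your absence threshold is too demanding for ordinary gaps to matter. Scoring the Velvet genes in the same way also captures content missing from the reference.

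Ordered by clade, your pairwise matrix should show three blocks of low difference, with higher values between them.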